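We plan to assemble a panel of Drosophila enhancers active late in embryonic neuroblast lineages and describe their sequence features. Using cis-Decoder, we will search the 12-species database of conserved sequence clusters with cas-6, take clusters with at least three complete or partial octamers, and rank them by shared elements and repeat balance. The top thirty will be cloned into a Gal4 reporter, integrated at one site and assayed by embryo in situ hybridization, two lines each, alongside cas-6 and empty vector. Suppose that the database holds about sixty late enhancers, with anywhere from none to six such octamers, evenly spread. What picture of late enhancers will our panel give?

The in situ signal reports Gal4 RNA transcribed from a cloned fragment at one genomic site. Vector sequences or neighbouring chromatin could supply some expression, but the empty vector would reveal this, and cas-6 shows whether late activity is detectable there. Staining in neurons could be mistaken for staining in neuroblasts, although position and a neuroblast marker can separate them. These problems are manageable, so clear positives should be real enhancers.

The larger concern is which sequences ever reach the assay. With sixty enhancers spread evenly over zero to six octamers, each of the seven classes holds eight or nine. Requiring three admits about 34 and discards about 26, or 43%. Such a loss would matter little if it were unrelated to the features being described, but here it depends directly on one of them. Eligible enhancers average 4.5 octamers, against 3 in the full set. Ranking by shared elements and repeat balance narrows the panel further towards cas-6, and some of the top thirty may be inactive.

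If octamers contributed nothing to late expression, every confirmed enhancer would still contain at least three. Neither the controls nor the duplicate lines could expose this, because none tests an octamer-poor candidate.

The panel will therefore portray late enhancers as uniformly octamer-rich and similar to cas-6, although roughly three in seven have two copies or fewer and one in seven has none. It can be described as a cas-6-like subset, but its shared features cannot be taken as the signature of late enhancers. A general description needs candidates chosen independently of the motif, for example from chromatin accessibility in late neuroblasts or proximity to late-expressed genes, including clusters with zero to two octamers. Mutating the octamers in several positives would then test whether those enhancers need them.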